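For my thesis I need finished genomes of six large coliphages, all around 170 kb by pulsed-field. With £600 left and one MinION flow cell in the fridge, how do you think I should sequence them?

I'd spend the money on Illumina and keep the MinION in reserve. Coliphages of 170 kb are probably T4-like, with hydroxymethylated, usually sugar-modified cytosines that standard nanopore basecallers handle very badly. They have few long repeats, so short reads usually give one complete contig.

- Treat filtered lysates with DNase and RNase, then extract with EDTA, proteinase K/SDS and phenol-chloroform. Check absorbance too, since Qubit appears to under-read T4-like DNA about threefold. If a clean prep shows that gap, set library input by absorbance.
- Order 2 × 150 bp reads, budgeting roughly £50 to £80 per phage, subject to a quote. Mention the modification and request mechanical shearing and adapter ligation with a few PCR cycles. About 200,000 pairs each is ample.
- Subsample to 50 to 100-fold coverage for SPAdes, since excess depth fragments assemblies, then map all reads back and polish.
- Check ends with PhageTerm. T4-like genomes are circularly permuted, so trim the assembly overlap, confirm reads span the join and start at rIIA by convention.

Keep about £100 for PCR and Sanger sequencing across any gaps.

If quotes are too high or an assembly won't close, you could make unmodified copies by phi29 amplification, debranch with T7 endonuclease I and barcode those for the MinION, watching for chimeric reads. This is a last resort, because phi29 copies T4-like DNA poorly and any ordinary DNA present can swamp it. Amplify each phage separately from host-free DNA, and check yield and fragment length first. Check the flow cell's pore count before buying reagents, which could swallow your budget unless you can borrow some.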